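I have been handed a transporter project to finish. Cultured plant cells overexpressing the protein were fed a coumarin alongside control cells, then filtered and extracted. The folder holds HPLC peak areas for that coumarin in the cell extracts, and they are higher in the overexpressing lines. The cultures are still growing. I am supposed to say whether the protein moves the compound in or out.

My first thought is import, but what does that peak count? It counts only the unmodified coumarin, and plant cells can quickly store most of a dose as glycosides. An exporter can drain that large store while the small free pool rises. More lines would simply repeat the ambiguity, so these files cannot give me a direction.

I need to find where the whole dose went. I will compare fed and unfed controls by LC-MS, looking for gains of 162.053 Da per hexose. Then I will repeat the feeding with matched density and induction, freezing both cells and medium straight after filtration. I will extract the cells in acidified methanol and quantify parent and glycosides in both fractions, using a glycoside standard for the latter.

With summed moles in cells as C and in medium as M, I will compare C/(C + M), checking that C + M recovers a similar share of the dose in every line. Lower retention with more outside would support net export, and the opposite would support import. Neither would tell me which form crosses the membrane.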